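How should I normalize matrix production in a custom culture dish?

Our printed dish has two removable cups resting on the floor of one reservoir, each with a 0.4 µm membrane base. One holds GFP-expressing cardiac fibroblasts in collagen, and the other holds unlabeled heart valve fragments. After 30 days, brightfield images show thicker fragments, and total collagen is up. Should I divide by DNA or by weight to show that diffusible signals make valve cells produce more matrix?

Check the fragments for GFP first, because both denominators could include material from the other cup. Your cups share a floor just as standing inserts do, and fibroblasts can reach a neighboring insert and coat its contents in some three weeks despite fine membranes. That observation is qualitative and labs disagree, so test your own device.

Image the fragments in place before washing. Then section them with the outer layer preserved and stain for GFP, running source gel as the positive control and unexposed valve as the negative. This matters most, since native valve cells can also be spindly and make collagen I.

Stain the reservoir floor and both faces of each membrane for nuclei. Next time, inspect weekly and include dishes with an empty receiving cup, although clean cups cannot clear occupied ones.

Report how many dishes show crossover, and analyze with and without them. If it occurs, try suspending the cups and retest. Filtered conditioned medium that reproduces the gain would support diffusible signaling. Until then, neither ratio establishes that valve cells made the extra matrix.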